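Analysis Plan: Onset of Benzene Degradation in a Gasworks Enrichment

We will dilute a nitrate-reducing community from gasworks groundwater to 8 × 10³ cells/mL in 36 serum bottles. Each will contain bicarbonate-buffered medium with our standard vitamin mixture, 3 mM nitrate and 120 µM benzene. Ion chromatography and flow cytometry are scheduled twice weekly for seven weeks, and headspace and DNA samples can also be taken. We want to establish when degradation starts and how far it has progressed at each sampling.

The primary outcome will be benzene loss measured by headspace gas chromatography in every bottle, corrected for losses from uninoculated bottles. We will also prepare benzene-free and vitamin-free controls.

We will not divide nitrite by 15, or by 10 to allow for biomass. With so small an inoculum, organisms that cannot degrade benzene may grow first and release around half a millimolar nitrite. Division could then report a third of our benzene gone while all of it remains. Subtracting that background would also mislead, because nitrite accumulation tends to slow during degradation, leaving estimates severalfold too low.

The analysis will run in this order.

1. Any early sample showing growth and nitrite but lacking a benzene measurement will be labeled "nitrate reduction, probably little or no benzene consumed."
2. For each bottle, we will plot nitrite against nitrate consumed and benzene against nitrite. A fall below the initial one-for-one slope will mark a candidate onset, accepted only if measured benzene declines there. No fixed nitrite threshold will be used.
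3. Bottles will be grouped as not started, degrading or depleted. Averaging by day could mix finished bottles with inactive ones.
4. Candidate degraders, including Peptococcaceae, will be quantified as total cell count multiplied by their copy-number-corrected 16S fraction. Total growth will not count as evidence of degradation.
5. Assuming denitrification, we will calculate accepted electrons as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free controls will be compared with 30 electrons per benzene lost, less an allowance for biomass.

Matching early nitrite in benzene-free bottles will indicate other donors. Vitamins are the suspected source, but that idea rests on timing alone. The vitamin-free bottles will help test it, although omitting vitamins may also restrict growth for nutritional reasons.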